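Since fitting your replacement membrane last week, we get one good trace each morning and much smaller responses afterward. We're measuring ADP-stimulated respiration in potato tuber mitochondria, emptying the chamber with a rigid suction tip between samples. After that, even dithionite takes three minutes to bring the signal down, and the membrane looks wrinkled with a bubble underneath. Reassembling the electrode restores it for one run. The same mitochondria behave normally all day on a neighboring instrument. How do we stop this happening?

The suction tip is almost certainly catching or lifting the membrane. That lets air underneath and disturbs the electrolyte layer, slowing the response even to dithionite.

- Rebuild once with fresh membrane, spacer and electrolyte, since stretched membrane won't lie flat. Replace the O-ring if it is slack or nicked.
- Empty with a plastic transfer pipette or soft silicone tubing on gentle suction, held against the wall and clear of the floor.
- Remove the plunger slowly, leave a little liquid behind between rinses, and refill promptly.

Before using mitochondria, do five empty-and-refill cycles with water, then add dithionite. The signal should fall most of the way within about 20 seconds. If wrinkles return, check for a rough stir bar or overtightened base, then send us a photograph of the assembled electrode.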